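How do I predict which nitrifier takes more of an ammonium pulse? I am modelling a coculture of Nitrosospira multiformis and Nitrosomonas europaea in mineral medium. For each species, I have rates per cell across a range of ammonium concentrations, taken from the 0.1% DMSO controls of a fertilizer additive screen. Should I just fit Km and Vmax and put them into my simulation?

Curves like yours arise because poorly soluble additives are delivered in DMSO, and the controls get a matching dose. That isolates the additive's effect, but leaves any solvent effect in the baseline. At 0.1%, DMSO can reduce apparent Km and Vmax together by about a tenth to a third, even when cultures grow well. N. multiformis appears the more sensitive species, so your simulation could give it too little of a large pulse.

Build the model on solvent-free measurements. Wash about four independent cultures per species and assay half of each in plain medium and half with DMSO. Keep pH and temperature identical, and extend the curves to saturation, since the difference nearly vanishes at low ammonium.

Fit every curve individually. For both parameters, compute the paired log ratios, form a 95% interval as mean ± t × SD/√n, and exponentiate. Keep the old data only if both intervals lie within the error your prediction can tolerate. A nonsignificant difference is not enough. Experience varies among laboratories, so run this check instead of scaling your values up.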